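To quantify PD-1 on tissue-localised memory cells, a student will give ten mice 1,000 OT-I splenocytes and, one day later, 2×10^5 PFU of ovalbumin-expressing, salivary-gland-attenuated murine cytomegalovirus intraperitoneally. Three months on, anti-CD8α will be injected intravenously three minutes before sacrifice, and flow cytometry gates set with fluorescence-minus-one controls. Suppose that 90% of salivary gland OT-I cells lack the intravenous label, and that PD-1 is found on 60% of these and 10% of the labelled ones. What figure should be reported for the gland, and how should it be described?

Report 60%, described as the proportion of intravenous-label-negative (tissue-localised) salivary gland OT-I cells expressing PD-1 three months after infection with this virus.

The three-minute injection labels cells exposed to blood, so the unlabelled 90% are the population of interest. Pooling both fractions would give 55% (0.9 × 60% + 0.1 × 10%), diluting the tissue value with vascular cells, whose 10% should be listed separately.

Might transgenic cells or an attenuated virus give an unnatural pattern? That would matter for extrapolating to wild-type infection, but it does not alter a figure reported for this model, and transferring only 1,000 cells keeps precursor numbers near the natural range.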